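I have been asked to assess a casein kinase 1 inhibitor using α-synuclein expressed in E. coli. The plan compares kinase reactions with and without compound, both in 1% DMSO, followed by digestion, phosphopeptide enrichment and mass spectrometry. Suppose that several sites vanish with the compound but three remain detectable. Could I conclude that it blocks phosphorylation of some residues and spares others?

Solvent effects would not explain a difference, because the DMSO is matched. What bothers me is that leftover signal is being read as leftover activity, with no measurement of what zero activity looks like. Any sensitive assay may have a floor unrelated to the process under test, and blocking that process leaves the floor standing.

Here the floor would be phosphosites that bacterial α-synuclein can give without added kinase, perhaps from the host, a contaminating enzyme or carryover. They could make a fully effective inhibitor look site-selective. Because they come and go between runs, even a vanished site might owe nothing to the compound. Reports from different laboratories disagree, so I must test our batch.

I will add a substrate-plus-ATP arm with the same DMSO and no kinase, and run all three arms in triplicate. Everything gets the same digestion, enrichment and search, with the kinase-free samples injected first. I will extract peak areas in every run and normalise them to β-casein spiked in before digestion. Only sites that the kinase reproducibly raises above that arm can report on inhibition, and I will call one spared only if it stays raised with compound present.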